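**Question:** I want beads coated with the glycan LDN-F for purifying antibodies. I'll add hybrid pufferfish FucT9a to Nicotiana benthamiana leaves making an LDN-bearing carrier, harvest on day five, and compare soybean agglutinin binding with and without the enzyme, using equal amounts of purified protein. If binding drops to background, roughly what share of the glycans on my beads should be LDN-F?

**Best answer:** Poor expression is the usual worry with a vanishing signal, but equal loading covers that.

My concern is that you're crediting an entire loss to one product. Whenever several things feed a total, naming it after one inflates that one. DNA from freshly harvested Eimeria parasites can be plentiful yet give hardly any parasite sequence, probably because host and bacterial DNA survives cleaning.

Your lectin recognises terminal GalNAc, so it falls silent both when fucose masks that sugar and when the sugar is missing. You would overrate your beads, and the lectin can't tell you by how much.

In these plants, FucT9a gives limited LDN-F and substantial fucosylated terminal GlcNAc, which lacks GalNAc. Schistosome FucTD and FucTE also suppress binding but give mostly LDN-F without detectable side product, so try one of those. To estimate the share on your carrier, release glycans with PNGase A and take mass spectra before and after digestion with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Both products survive, with the side product 203 Da lighter. Divide LDN-F intensity by total glycan intensity after digestion.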